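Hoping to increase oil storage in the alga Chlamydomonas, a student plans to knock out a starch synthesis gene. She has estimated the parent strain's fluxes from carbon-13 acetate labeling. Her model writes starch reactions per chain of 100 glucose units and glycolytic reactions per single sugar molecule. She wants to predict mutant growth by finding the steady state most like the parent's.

1. Starch reactions handle 100 units at once. Why does that matter?

Their fluxes are numerically a hundredfold smaller, so summed absolute or squared flux differences barely penalize changing them. Rewriting them could alter even predicted viability.

2. Which quantity survives rewriting?

Each metabolite's turnover does, because coefficients and fluxes scale inversely. Split reversible reactions into nonnegative directions, then add coefficient times flux over the reactions producing it.

3. What should she minimize?

She should minimize summed absolute changes in intracellular turnovers from the parent, requiring steady state, flux bounds and zero flux through disabled reactions.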